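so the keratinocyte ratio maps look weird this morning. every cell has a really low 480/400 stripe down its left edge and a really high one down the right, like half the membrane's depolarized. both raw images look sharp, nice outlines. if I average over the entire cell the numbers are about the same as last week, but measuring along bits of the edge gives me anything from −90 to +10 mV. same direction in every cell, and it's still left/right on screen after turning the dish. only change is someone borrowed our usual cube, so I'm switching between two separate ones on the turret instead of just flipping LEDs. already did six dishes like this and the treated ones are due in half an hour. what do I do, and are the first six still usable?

Your two channels are almost certainly shifted relative to each other, and the first six dishes should be usable. Separate cubes place the image in slightly different positions, and even a pixel's offset across a thin membrane gives a low ratio on one side and a high one on the other. That explains why the stripes stay left/right when you turn the dish and why whole-cell averages look normal.

Keep the same two cubes and settings for the treated dishes so they match the first six. Before they're due, image something visible in both channels, ideally multicolor beads, though your sharp cell outlines will do. Switch back and forth five to ten times to see whether the offset repeats. If it does, one correction will serve for everything. If the turret lands differently each time, align each pair separately. Don't reseat the cubes, and save all the raw images.

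The correction can wait until afterward. Subtract each channel's background, shift the 400 image onto the 480 using subpixel translation, then redo the masks and ratios. In Fiji, use Translate with bilinear interpolation for a known offset, or the TurboReg plugin in translation mode to find it. You've got it right when a line scan across a cell shows the membrane peaks coinciding and the left/right bias disappears. Check the corners too, and use an affine correction if stripes remain there.

If alignment stays imperfect, draw regions wide enough to include the membrane in both images and divide the summed intensities. Don't use the uncorrected edge values.

Different filters can also change the ratio's scale. Matching last week is reassuring, but check the calibration with these cubes before quoting absolute millivolts. Today's treated versus control comparison holds either way.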